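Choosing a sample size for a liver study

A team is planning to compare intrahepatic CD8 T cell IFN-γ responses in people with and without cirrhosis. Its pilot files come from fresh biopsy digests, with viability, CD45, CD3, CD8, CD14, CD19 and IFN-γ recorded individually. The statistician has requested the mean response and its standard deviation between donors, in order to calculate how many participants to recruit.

Keep CD14-positive cells in the live, singlet CD3-positive, CD8-positive lymphocyte gate before calculating either statistic. Liver T cells can apparently acquire myeloid CD14, and those bearing it respond especially strongly. Routine monocyte exclusion removes anywhere from very few to nearly half of a donor's CD8 cells, distorting both mean and variance. Use each donor's total response, fp + (1 − f)q, where f is the CD14-positive fraction and p and q are the positive and negative subsets' response rates. Reported frequencies conflict, so measure f in your own pilot.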